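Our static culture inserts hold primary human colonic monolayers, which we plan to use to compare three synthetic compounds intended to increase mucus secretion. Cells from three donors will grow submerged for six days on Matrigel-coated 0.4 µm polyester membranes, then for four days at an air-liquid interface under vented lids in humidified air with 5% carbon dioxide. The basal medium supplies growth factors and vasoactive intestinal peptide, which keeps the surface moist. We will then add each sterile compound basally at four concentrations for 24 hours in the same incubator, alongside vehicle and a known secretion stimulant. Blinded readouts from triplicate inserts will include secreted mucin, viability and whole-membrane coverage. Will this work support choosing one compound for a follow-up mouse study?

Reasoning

More mucin recovered from an insert could mean more secretion, but it could also mean that damaged goblet cells spilled their contents or that the insert simply held more cells. Viability and whole-membrane coverage address both possibilities, and four concentrations let us see whether mucin rises before toxicity begins. Because coverage is measured across the entire membrane, a detached patch is unlikely to escape notice.

The exposed surface raises the question of drying, which could injure cells or make mucus hard to collect. Here the air is humidified, the lids limit evaporation, and vasoactive intestinal peptide drives fluid onto the surface. Dosing takes place in the same incubator, so temperature, humidity and bicarbonate buffering stay steady. Oxygen reaches the cells through only a thin film, making static culture adequate for a monolayer.

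That peptide could itself raise baseline secretion, and four days of accumulated mucus could obscure a small increase. However, every insert shares that history, and the known stimulant compared with vehicle will show whether the cells can still respond measurably. Access from below is also unlikely to be limiting. Pores of 0.4 µm are far larger than drug molecules, and diffusion across a thin coating and membrane takes minutes, against an exposure of 24 hours. Basal delivery approximates arrival from the circulation, which is a reasonable way to test for activity.

Finally, triplicate inserts measure technical scatter, so our biological sample is three donors. That is too few to describe variation among people, but each donor receives every compound, allowing comparisons in which baseline donor differences cancel. A substantial, concentration-dependent effect in all three would be enough for choosing a candidate, while exposure and efficacy in an animal are what the follow-up will test.

This work should support selecting one compound for the mouse study, provided one raises mucin while leaving the monolayer healthy. We can be fairly confident that the comparison will be informative, and should proceed as planned.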